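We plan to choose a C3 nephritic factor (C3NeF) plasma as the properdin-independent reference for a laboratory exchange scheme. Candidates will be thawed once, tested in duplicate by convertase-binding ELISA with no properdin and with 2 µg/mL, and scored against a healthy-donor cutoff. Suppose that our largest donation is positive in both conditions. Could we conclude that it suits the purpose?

Not yet. You would be inferring indifference to a modifier from a yes/no score at a single dose. A signal that starts well above a cutoff can lose much of its strength without crossing it, and a modest dose says little about a higher one. Nor does binding guarantee activity.

Your 2 µg/mL is below circulating properdin levels. Some C3NeFs stabilize the convertase in serum only when properdin is blocked, probably because the two compete, yet these inhibited antibodies often stay ELISA-positive at that concentration. You could send out an inhibited sample labelled independent, and then mark down laboratories that correctly find no activity in whole serum.

Staying positive with properdin does not establish independence, so type the donor by function. Mix matching serum equally with normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Run time courses with and without Salp20, a properdin inhibitor, at 6.25 µg/mL of undiluted serum. Score each condition once control lysis has returned to background. Your reference must stabilize in both, and activity only under blockade means that it is inhibited. Confirm with purified immunoglobulin, then support the label with an ELISA titration covering zero, 0.5–4 µg/mL and preferably higher properdin concentrations.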